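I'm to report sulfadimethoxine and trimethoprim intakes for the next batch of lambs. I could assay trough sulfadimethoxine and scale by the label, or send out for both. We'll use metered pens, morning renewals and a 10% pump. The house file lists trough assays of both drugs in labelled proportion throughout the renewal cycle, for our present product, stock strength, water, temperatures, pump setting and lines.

Scaling makes one compound a proxy for another at the far end of a delivery system. That fails if the route holds back more of one. Pumped trimethoprim can do just this, probably by precipitating, and arrive at around 5% of target beside a normal sulfadimethoxine reading. I'd then badly overstate its dose.

But the assays on file answer that very question, at the troughs and under the conditions I'll be using. This system preserves the ratio, so I'll take the first option. I'll sum sulfadimethoxine concentration times intake per kg over each day, apply the labelled ratio for trimethoprim, and cite the file in my methods.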